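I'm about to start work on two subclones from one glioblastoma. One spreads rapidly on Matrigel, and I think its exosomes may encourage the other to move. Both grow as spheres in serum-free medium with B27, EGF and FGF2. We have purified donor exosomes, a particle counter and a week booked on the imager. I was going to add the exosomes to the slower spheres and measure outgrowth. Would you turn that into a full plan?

Design your first run to reduce the recipients' secretion and add donor exosomes back. Your slow clone has its own exosomes and plenty of growth factors, so addition alone could show nothing even if the donor vesicles are active.

1. Titrate GW4869 in the slow clone, beginning around 10–20 µM. Pick a concentration that leaves viability intact for the entire week.

2. Check that particle release per cell drops. Expect a third or more to remain, because other biogenesis routes continue. If no tolerated dose lowers release, this design cannot answer your question.

3. Prepare four groups with equal DMSO. A gets vehicle and plain liposomes, B gets vehicle and donor exosomes, C gets GW4869 and liposomes, and D gets GW4869 and donor exosomes.

4. Give 10 µg/mL of exosomal protein from untreated donors at plating and every 48 hours. Keep the inhibitor present and image daily.

5. Divide each area by its time-zero value. Your main result is rescue, D − C. Also calculate simple addition, B − A, and inhibition, A − C. If inhibition is clear, the fraction rescued is (D − C)/(A − C).

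6. Repeat independently and test (D − C) − (B − A) across runs to ask whether suppression revealed a response.

If D beats C while B matches A, conclude that donor exosomes can sustain migration when the recipients' supply is reduced. That does not mean they speed up untreated spheres. To learn whether they are special, also add an equal amount of the slow clone's own exosomes under inhibition.

GW4869 alters ceramide metabolism, so slowing without rescue might have nothing to do with exosomes. Confirm with RAB27A knockdown. The approach rests on limited culture work, and saturation is only a plausible explanation, so also consider measuring proliferation, testing a mock isolate from cell-free medium, and lowering the growth factors.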